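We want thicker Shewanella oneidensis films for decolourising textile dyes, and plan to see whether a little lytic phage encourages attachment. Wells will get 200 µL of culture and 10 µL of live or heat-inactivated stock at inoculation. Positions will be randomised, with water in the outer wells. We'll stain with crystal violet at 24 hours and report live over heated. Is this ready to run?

Most people would ask about edge evaporation, but your water border and random layout take care of that. I'm more concerned that your only reference is itself a treatment. Whenever a control nudges the outcome in the same direction as the thing being tested, dividing by it erases some of the effect. Cell biologists meet this when a supposedly harmless control protein kills fragile cells, probably through the strain of making it, and a toxic protein looks mild beside it.

Your reference wells receive a whole cooked lysate. If that encourages attachment, you could abandon a phage that does just what you want. With invented readings of 1.0 for untreated wells, 1.4 for heated and 1.6 for live, a 60% gain would be reported as 14%.

Heat-inactivated stock can indeed increase Shewanella biofilm. Nobody knows why, and laboratories differ on whether it happens, so test yours. Add wells given 10 µL of plain medium at inoculation. Within each independent experiment, subtract the blanks and divide both the live and the heated means by the medium mean. Report the heated stock as a separate treatment, and regard the two baselines as interchangeable only if their ratio is close to one.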